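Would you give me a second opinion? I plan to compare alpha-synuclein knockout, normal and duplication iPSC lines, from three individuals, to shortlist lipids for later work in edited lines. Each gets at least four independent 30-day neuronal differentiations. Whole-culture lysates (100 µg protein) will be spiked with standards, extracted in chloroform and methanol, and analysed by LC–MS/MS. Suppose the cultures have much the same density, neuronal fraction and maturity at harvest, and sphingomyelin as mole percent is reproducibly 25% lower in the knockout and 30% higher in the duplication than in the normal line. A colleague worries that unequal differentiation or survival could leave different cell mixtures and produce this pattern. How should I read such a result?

The obvious reading is that sphingomyelin's share of the lipid pool rises with alpha-synuclein dosage. It is lowest with no functional copies, intermediate with two and highest with three, and the ordering repeats across independent differentiations.

Your colleague's concern is reasonable for whole-culture lysates, because neurons, progenitors and glia differ in lipid composition, and sphingolipids change as neurons mature. To explain your result, however, the cultures would have to differ substantially in makeup, and in opposite directions on either side of the normal line. As a rough illustration, even if the other cells had twice the sphingomyelin share of neurons, and each cell contributed similar total lipid, a 30% rise would require them to go from 20% to about 55% of the culture. You would not miss that. With density, neuronal fraction and maturity much the same, any remaining differences of a few percentage points are far too small. Unequal survival earlier on would affect the mixture through what is left at harvest, which you have found to be comparable. Expressing the result as mole percent also removes differences in the total amount of material extracted.

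The limit on interpretation is the one your plan already allows for. Each genotype comes from a different person, so repeated differentiations establish a difference between lines, and the edited lines will tell you whether alpha-synuclein causes it. A shortlist doesn't need that settled in advance.

I would read this as a real difference in sphingomyelin between comparable cultures, tracking alpha-synuclein dosage and not plausibly explained by cell mixture. Put sphingomyelin high on the list, note which species carry the change, and take those forward into the edited lines.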